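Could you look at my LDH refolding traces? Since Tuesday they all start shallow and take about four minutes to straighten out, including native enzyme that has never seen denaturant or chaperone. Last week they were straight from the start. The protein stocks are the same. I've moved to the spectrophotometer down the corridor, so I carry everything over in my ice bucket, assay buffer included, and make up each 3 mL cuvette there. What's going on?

Your assay buffer is almost certainly cold. A 3 mL cuvette takes minutes to warm, and LDH speeds up as it does, native enzyme included. Keep the buffer in a water bath at assay temperature, with only the enzyme and NADH stocks on ice.

Confirm by running native LDH in cold and prewarmed buffer. If the lag persists:

- Check for condensation on the cuvette, and use a dry, prewarmed one.
- Check the holder temperature, and give the lamp 20 minutes to settle. A blank without enzyme should read flat.
- Mix by inversion after adding enzyme, then try the old instrument if needed.

Repeat the measurements made since Tuesday, since even the straight portions may have been below temperature.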